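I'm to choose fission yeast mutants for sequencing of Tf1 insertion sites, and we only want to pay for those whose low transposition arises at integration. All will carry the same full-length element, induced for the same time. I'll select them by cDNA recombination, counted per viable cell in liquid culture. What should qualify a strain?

Poor survival is the obvious worry, but counting per viable cell allows for that. What bothers me is needing a standard that lacks exactly one function, when damage to a protein so often reaches several and gets charged to just one. Parkin is like that: a mutation meant to stop it tagging proteins for destruction also weakens its repression of genes, so destruction gets undue credit.

If I frameshift integrase, I lose the protein as well as integration, and Tf1 integrase helps recombination without catalysis. I'd set the bar low and spend our budget on earlier defects.

My standard must be stable, dead integrase, at about 67% of wild type. A strain at the frameshift's 45% is a third short and won't qualify. I'll verify several active-site mutants, cut just below their mean, around 0.60, and drop any strain with Gag or integrase down twofold or more.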